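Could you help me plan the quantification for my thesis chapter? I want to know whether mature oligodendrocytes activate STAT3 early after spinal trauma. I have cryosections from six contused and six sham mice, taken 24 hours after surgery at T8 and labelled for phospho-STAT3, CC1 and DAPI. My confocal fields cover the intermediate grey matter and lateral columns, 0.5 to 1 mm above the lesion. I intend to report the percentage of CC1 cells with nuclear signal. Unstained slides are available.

A pooled percentage could credit oligodendrocytes with STAT3 activation that belongs to neurons. Contusion can make neighbouring grey matter neurons CC1-positive within a day, although the marker performs properly in shams. I suggest this plan.

1. Quantify the lateral columns on their own, at matched distances. CC1 remains serviceable in injured white matter, and conclusions drawn there apply only there.
2. Label new slides for NeuN, CC1 and phospho-STAT3. Measure how many grey matter CC1 cells are neurons in each group, because the effect is thinly documented and its size is unknown.
3. Flag large cells with broad, pale nuclei as possible neurons even when NeuN is faint, as it can be after injury.
4. Label adjacent slides for SOX10, CC1 and phospho-STAT3. Give this panel priority, and require both SOX10 and CC1 for a grey matter oligodendrocyte.
5. Compute each animal's activation rate separately for neurons and confirmed oligodendrocytes.

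Claim activation in grey matter oligodendrocytes only if the increase persists in the confirmed population.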